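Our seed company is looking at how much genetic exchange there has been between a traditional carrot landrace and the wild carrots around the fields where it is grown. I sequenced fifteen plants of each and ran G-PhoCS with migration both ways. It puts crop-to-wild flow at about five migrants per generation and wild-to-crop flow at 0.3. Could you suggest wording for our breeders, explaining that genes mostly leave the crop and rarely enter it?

For now, tell them that gene flow appears high and its direction is unknown. Above roughly one migrant per generation, repeat G-PhoCS runs can change both figures and even reverse them, probably because so much mixing obscures who contributed to whom. Your 0.3 therefore offers no reassurance. Run at least three chains with different seeds and show each separately. Then simulate data resembling yours under one-way and equal exchange, and fit those repeatedly. Claim mostly outward flow only if your chains agree and the simulations recover known directions without creating false imbalances.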